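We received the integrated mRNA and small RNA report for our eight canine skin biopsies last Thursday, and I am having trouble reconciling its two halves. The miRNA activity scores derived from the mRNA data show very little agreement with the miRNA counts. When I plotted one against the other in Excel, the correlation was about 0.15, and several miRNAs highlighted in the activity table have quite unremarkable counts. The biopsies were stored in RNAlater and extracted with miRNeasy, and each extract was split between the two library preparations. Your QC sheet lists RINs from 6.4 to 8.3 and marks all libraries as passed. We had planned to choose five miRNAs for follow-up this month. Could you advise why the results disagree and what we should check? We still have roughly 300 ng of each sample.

The most likely explanation is that the two analyses measure different things, and a correlation of 0.15 does not by itself suggest a failed experiment. Counts measure abundance, whereas activity scores are inferred from predicted targets, which also respond to other regulators and to each biopsy's mix of cell types. Canine predictions often rely on human data, and miRNAs sharing a seed receive similar scores, so a scarce one can be highlighted because of an abundant relative. Your storage, extraction and RINs are all suitable.

In Excel, first sum the normalised counts by seed family, remove families below about 10 counts per million, and log-transform. Then compare each family's score with its counts across the eight biopsies, since library preparation biases distort comparisons between different miRNAs. Check which direction of score means repression, and treat these correlations as rough guides with only eight samples.

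If the scores compare genes within each biopsy, lowered targets suggest an abundant miRNA, but raised targets need not mean a scarce one, which can weaken the overall correlation. To check this in your samples, compare counts for the lowered and raised groups separately with the unshifted group. Only the lowered group may differ.

For follow-up, I would choose five miRNAs primarily on counts, ideally above 100 per million and differing consistently between any groups you are comparing. Use lowered targets as supporting evidence, and be cautious with miR-451 and miR-486, which often reflect blood content.

I would not spend the remaining RNA on resequencing. About 10 ng per reverse transcription is enough for common miRNA qPCR systems, so you can test five candidates and two stable reference miRNAs this month with plenty left over.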